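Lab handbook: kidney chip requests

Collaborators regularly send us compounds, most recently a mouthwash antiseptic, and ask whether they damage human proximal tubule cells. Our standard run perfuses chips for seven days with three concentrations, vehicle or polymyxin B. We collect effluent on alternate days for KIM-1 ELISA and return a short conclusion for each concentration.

The usual approach accepts flat KIM-1 whenever polymyxin B works, but that control demonstrates only polymyxin-type injury. Another compound can leave KIM-1 unchanged at ten times a concentration that kills cells. Evidence is limited and the miss rate unknown, so check every new compound.

1. Stain chips from all groups, because death can occur without increased shedding. Deliver 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, then incubate at 37 °C for 10 minutes. Short plate assays can miss this injury.
2. Count at least three random regions per tubule. Record 100 × (nuclei − dead cells) / nuclei as percent viability per chip, since regions are not independent.
3. Assay inlet medium, effluent and lysates for parent and metabolites by LC–MS/MS. Add a cell-free chip, because plastic can remove compound.
4. Sequence RNA from parallel chips and test altered pathways, because surviving cells may be impaired.
5. Reserve "no detectable injury" for negative direct measures with confirmed exposure, because flat KIM-1 alone leaves injury undetermined.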